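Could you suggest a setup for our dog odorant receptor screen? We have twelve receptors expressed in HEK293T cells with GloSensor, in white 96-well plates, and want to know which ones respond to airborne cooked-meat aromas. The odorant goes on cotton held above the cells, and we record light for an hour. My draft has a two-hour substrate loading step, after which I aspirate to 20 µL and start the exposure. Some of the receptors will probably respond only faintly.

Change the aspiration step so that 50 µL stays on the cells, and use that amount in every well, including controls. A shallow layer shortens the odorant's journey, yet the response gets smaller, possibly because the cells dry or have less substrate. At 20 µL you could lose roughly two thirds of the peak, enough to make your faint responders look negative. Pipette carefully, since an underfilled well can pass for a poor receptor. This advice rests on few receptors, so try 10 µL steps around 50 µL with your first hit, keeping the cotton clear of the medium.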